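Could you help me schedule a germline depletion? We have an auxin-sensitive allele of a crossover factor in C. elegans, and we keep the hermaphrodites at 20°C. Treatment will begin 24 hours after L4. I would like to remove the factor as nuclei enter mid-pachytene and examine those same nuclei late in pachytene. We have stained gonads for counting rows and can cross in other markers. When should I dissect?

Base the schedule on the speed in each region your nuclei will cross. They leave the transition zone at about 1.2 rows per hour, but slow to 0.79 in mid-pachytene and 0.57 in late pachytene. The conventional one row per hour is a broad average and would have you dissect about a third too soon.

1. Find the end of pachytene, where rows narrow to two nuclei, and count backward to your starting and scoring positions. Mid-pachytene begins about 20 rows back and late pachytene about 12.

2. Divide the rows in each region by its rate and add the times. Going from row 20 to row 5 takes 8 ÷ 0.79 + 7 ÷ 0.57, or about 22 hours. With only 15 hours, the nuclei you score would have started near row 14 and passed most of mid-pachytene with the factor present.

3. Measure how long the factor takes to disappear and add that lag.

4. Check the speeds if you can. Cross in Dendra2-tagged H2B, convert about three rows at the starting position with 405 nm light, and recover the worms under your treatment conditions. Image about ten hours later and divide the movement of the band's center by the elapsed time. Cover the late segment separately, using at least five gonads per region and biological replicates. EdU is less useful because its label has spread widely by this stage. Without calibration, add dissections a few hours either side of your estimate.

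5. Count pachytene rows in age-matched gonads at both onset and dissection. Pachytene lengthens from over 40 rows to over 60 during this day, so report fractional positions against both lengths.

The listed speeds come from limited observations in one background without auxin, and the final few rows are extrapolated. Remeasure if depletion alters meiotic progression or ovulation, or if you switch to males, older or sperm-depleted animals, or another temperature.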